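Two batches of rabbits receive an identical vaccine, yet their antibodies, weight for weight, can inhibit parasite growth unequally. Nobody knows why, and the scatter among animals within one batch gives no warning of the shift.

Fluorescent assays of vesicle fusion can similarly agree across replicates but change when the two vesicle populations exchange labels, possibly because some vesicles fuse repeatedly. The mechanisms need not be related. Each error estimate simply omits a factor that was never varied.

**Worked case**

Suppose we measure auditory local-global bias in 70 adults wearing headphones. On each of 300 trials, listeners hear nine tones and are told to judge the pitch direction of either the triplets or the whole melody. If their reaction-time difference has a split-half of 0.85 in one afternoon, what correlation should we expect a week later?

The afternoon stands where the rabbit batch or labelling arrangement stood. Any state lasting through it supports both halves, so forecasting 0.85 risks mistaking a passing condition for a listening style.

In vision, directed tasks with such split-halves retest at only 0.3-0.4, probably for this reason. Undirected matching can reverse the ranking, tentatively reaching 0.7 even by reaction time. For melodies, this justifies suspecting a large drop but supplies no firm number.

Pilot the directed task alongside an undirected melody-matching version in two sessions a week apart. Bootstrap listeners for both reliabilities and select on retest. Keep a short matching task in contention even if its corrected split-half is low, since that estimate is too loose to impose a ceiling.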